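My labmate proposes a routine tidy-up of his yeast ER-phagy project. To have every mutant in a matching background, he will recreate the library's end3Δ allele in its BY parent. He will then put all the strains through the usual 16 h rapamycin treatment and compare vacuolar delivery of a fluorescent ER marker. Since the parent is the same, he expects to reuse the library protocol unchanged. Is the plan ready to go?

It needs a survival pilot. Remade end3Δ is sick even in the BY parent, and dead cells prevent analysis after 16 h in rapamycin. The library strain appears much hardier. Only one such strain has been compared, and informally, so he should check his own. A suppressor is the best guess at the cause.

He should verify the library deletion by PCR, then grow that strain, the parent and two remakes at high temperature. If only the remakes are sensitive, he should plan from them. Most importantly, he should count dead cells after 3 and 16 h in 200 ng/mL rapamycin.

The fallback is to deplete End3 and Pan1 together through auxin degrons. He would give 250 μM auxin for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h, with vehicle, pre-rapamycin and auxin-treated wild-type controls. Colocalization must rise in the controls and treated cells must stay alive. This tests an early step only.

I would approve the overnight run if the remakes survive, and require the fallback if they die.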